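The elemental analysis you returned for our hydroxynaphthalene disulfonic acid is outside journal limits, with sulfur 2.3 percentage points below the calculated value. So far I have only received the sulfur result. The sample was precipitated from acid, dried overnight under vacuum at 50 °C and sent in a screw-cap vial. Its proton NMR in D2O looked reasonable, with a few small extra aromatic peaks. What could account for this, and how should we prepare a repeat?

Retained water is the likeliest cause. These acids are hygroscopic and form hydrates that can survive a night at 50 °C. The anhydrous acid requires about 21.1% sulfur, and a dihydrate about 18.8%, which matches your result closely. An NMR spectrum in D2O would not reveal it.

The extra aromatic peaks could be monosulfonated material, but at 14.3% sulfur it would have to make up a third of the sample to explain the gap alone. Isomeric disulfonic acids would not change the result. If sodium was present at any stage, you may instead have precipitated a salt, and the disodium salt requires about 18.4%. Residual sulfuric acid would push sulfur up.

Ask us for the carbon and hydrogen figures, if measured, before resubmitting. High hydrogen with the correct carbon to sulfur ratio indicates water, while a raised ratio indicates organic impurity. A correct ratio without extra hydrogen suggests a salt, which a sodium or ash determination will confirm.

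Sulfonation is reversible, and an activated ring may lose a sulfonic acid group while damp and acidic, so rerun the NMR on retained solid. If the extra peaks have grown, remove residual acid promptly and dry without heat.

For the repeat, recrystallize until the extra peaks disappear, then dry to constant weight under vacuum over phosphorus pentoxide. Send about 10 to 20 mg sealed under nitrogen, marked hygroscopic, for duplicate CHNS analysis, with extra for Karl Fischer titration. If it will not stay dry, report it as a hydrate supported by the measured water content.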